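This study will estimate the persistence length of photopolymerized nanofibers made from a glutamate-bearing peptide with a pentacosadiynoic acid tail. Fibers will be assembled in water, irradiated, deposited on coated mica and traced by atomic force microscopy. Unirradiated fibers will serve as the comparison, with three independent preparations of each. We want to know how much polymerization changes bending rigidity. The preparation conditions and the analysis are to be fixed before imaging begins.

Assembly and irradiation will take place at pH 7, with no acid added to encourage fiber formation. An amphiphile of this description is known to polymerize strongly at pH 7, less well at pH 5 and minimally at pH 9. Fibers can be present without having reacted much, so an acidic preparation could understate the effect we want to measure.

We will verify our material using 5 mM aliquots at pH 5, 7 and 9, plus a neutral aliquot containing any deposition salt. After 15 minutes of matched UV, each will be scored by its rise in absorbance integrated across 400–700 nm. Turbidity in any aliquot will trigger a repeat with all of them diluted alike. If salt-free pH 7 scores highest, we will try introducing the salt after exposure.

Traced contours will be fitted to a worm-like chain model, with the preparation as the unit of replication. Absorbance gain will be reported beside each estimate. The primary comparison will be irradiated against unirradiated fibers from the same pH 7 stock.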